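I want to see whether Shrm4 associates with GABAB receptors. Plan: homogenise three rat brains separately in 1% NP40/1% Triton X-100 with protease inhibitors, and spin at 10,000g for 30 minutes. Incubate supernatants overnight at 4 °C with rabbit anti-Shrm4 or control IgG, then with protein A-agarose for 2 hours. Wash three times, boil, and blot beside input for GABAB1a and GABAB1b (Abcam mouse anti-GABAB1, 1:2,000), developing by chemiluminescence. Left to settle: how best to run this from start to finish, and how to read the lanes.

I need the extraction to release the receptor while preserving its partners, and cold non-ionic detergent is a reasonable choice. Could the blotting antibody then mislead me? GABAB1a and GABAB1b should run at roughly 130 and 100 kDa. Unrelated proteins would have to mimic both sizes and be selectively recovered by anti-Shrm4, which is unlikely for an established antibody against a receptor abundant in brain. Reduced rabbit heavy chain runs near 50 kDa, well away from either band.

I also consider membrane fragments surviving the 10,000g spin and carrying both proteins. With 2% total detergent and enough buffer, this is unlikely to dominate, and probing for an unrelated membrane protein such as transferrin receptor would reveal general carryover. Boiling can aggregate membrane receptors, but that would weaken the bands rather than invent an association, and identically heated input would show it. If signal stuck at the gel top, I would elute at about 50 °C instead.

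I would therefore run the plan essentially as written. I would homogenise each brain in about ten volumes of cold detergent buffer at pH 7.4 with 150 mM NaCl, rotate for an hour, spin and save input. I would split each supernatant into equal portions of roughly 1 mg protein, add 2 to 5 µg of anti-Shrm4 or matched rabbit IgG overnight, capture for two hours and wash three times cold. After brief heating in reducing sample buffer, I would run the eluates beside 2 to 5% input on a 7.5% gel, probe at 1:2,000 with a cross-adsorbed anti-mouse secondary to follow, and confirm Shrm4 recovery separately.

Bands matching the input doublet in all three Shrm4 precipitates, with little or none in IgG, would support association with both isoforms, though not direct binding. I would judge isoform preference against the input ratio. Equal IgG signal means background, and an empty lane is informative only if Shrm4 came down.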